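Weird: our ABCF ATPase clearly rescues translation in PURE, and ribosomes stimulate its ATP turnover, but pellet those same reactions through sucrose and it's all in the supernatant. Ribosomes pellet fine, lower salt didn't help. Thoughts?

It's probably dissociating during the spin. ABCFs bind ribosomes in their ATP-bound state and leave after hydrolysis, so an active enzyme can have very low occupancy. Once the ribosomes enter the cushion, there's no free factor to rebind, and lower salt won't fix that.

I'd use the EQ2 mutant, with both catalytic glutamates changed to glutamine, which is the standard way to trap these proteins. Start with 0.2–0.5 µM ribosomes, 2–5 µM factor and 1 mM Mg-ATP for 5–10 minutes at 37 °C, then chill. Include 0.5–1 mM ATP in the cushion and keep magnesium around 10 mM. If your target complexes are stable, add EQ2 after they have formed, because it also traps initiating ribosomes. If they may fall apart without the factor, try including it from the start too, since some ribosomes may still reach the site and be captured there. A toeprint can show where they're held.

There are three other things to try:

- While making the mutant, use wild type with 1–2 mM AMP-PNP in both sample and cushion. Isolate the ribosomal complexes first, since PURE's regenerated ATP will compete. Analogues don't trap every ABCF, so a negative result isn't decisive.
- Enrich the substrate, as only a few ribosomes in PURE may be in the right state. ABCFs bind the E site and usually contact P-site tRNA, so use the stalled complex your protein rescues, or an initiation complex. Remove excess deacylated tRNA, which competes for that site.
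- If binding still won't survive, crosslink with about 0.1% glutaraldehyde for ten minutes on ice in HEPES buffer without amines, then quench with Tris before spinning.

The most informative first experiment is wild type versus EQ2, each with and without ribosomes. That last control matters because aggregated protein also pellets. Use a small cushion and the shortest spin that works, and detect by western blot, since low occupancy is easy to miss among stained ribosomal proteins.

If the pellets remain empty, switch to fluorescence anisotropy with labelled factor, which measures binding without requiring the complex to survive separation.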